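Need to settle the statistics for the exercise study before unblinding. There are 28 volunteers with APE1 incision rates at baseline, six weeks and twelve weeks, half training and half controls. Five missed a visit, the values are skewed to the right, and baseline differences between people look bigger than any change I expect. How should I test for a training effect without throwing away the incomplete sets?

Use a linear mixed model on log incision rate, with a random intercept for each volunteer. Logging handles the skew, the intercept accounts for stable differences between people, and everyone contributes the visits they attended.

Treat visit as categorical. Assuming allocation was randomised, fit a common baseline mean and separate training effects at six and twelve weeks, using REML with Kenward-Roger degrees of freedom for your small sample. Make twelve weeks the primary comparison, and report it as a ratio of geometric means with a 95% confidence interval. If allocation wasn't randomised, allow different baseline means and compare changes. In R, lme4 with emmeans will do this.

The model assumes that missingness depends only on information it includes, so record why visits were missed and don't carry values forward. As a sensitivity check, regress log twelve-week rate on group and log baseline. If absences might reflect illness or the training itself, also impute progressively less favourable values to see whether the conclusion holds.

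Before unblinding, run the script with dummy group labels, inspect the residuals and date the plan. If variability differs markedly between visits, specify an unstructured covariance instead. For any samples still to be assayed, keep each person's visits on one plate so that plate differences can't masquerade as change.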